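A geneticist whose PCR assay repeatedly gives three gene copies naturally assumes that there are three. Yet an uncatalogued variant beneath a primer can silence a fourth on every run. The general difficulty is that an assay reports what it recovers, and catalogued sequences cannot guarantee what a particular sample will yield.

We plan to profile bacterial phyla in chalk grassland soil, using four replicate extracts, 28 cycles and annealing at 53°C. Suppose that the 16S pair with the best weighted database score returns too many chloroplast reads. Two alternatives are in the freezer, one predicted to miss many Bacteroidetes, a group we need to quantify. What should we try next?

Once again, a catalogue is standing in for real templates that may copy unequally. The soil lineages correspond to the gene copies, and read share to the copy count. However, a silenced target copy only lowers the count, whereas a mismatched phylum gains share whenever it amplifies above the community average, perhaps helped by lenient annealing. Discarding the flagged pair could waste a useful option, and adjusting its Bacteroidetes upward could enlarge an existing excess.

Try both alternatives, because a predicted deficit can prove to be a surplus. Rescore them by simple mismatch totals, which may reflect the reads better than weighted scores do. Sequence all four extracts under production conditions, and measure Bacteroidetes, other dominant groups and total bacteria in those extracts by qPCR. Keep the pair with few chloroplast reads and the smallest departures from qPCR shares in either direction.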